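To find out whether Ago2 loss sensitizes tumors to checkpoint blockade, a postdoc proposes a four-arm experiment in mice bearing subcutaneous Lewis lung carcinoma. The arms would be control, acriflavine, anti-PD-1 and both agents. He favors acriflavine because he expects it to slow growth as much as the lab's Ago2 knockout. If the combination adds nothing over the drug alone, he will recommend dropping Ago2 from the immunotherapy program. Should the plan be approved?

Base the program decision on knockout and wild-type tumors, each with and without anti-PD-1, unless acriflavine first proves to be an immunological match for deletion.

The proposal assumes that the drug creates the leukocyte-rich tumor that deletion does. In this model, however, 12.5 mg/kg acriflavine cuts leukocytes by around half, whereas deletion raises them about threefold. Its growth effect also persists without the T and B cells on which the knockout's depends. A disappointing combination could thus lead us to discard a useful target.

Since laboratories disagree on these effects, he should test the match here if he wants the drug arms. That means measuring CD45+ cells per milligram in vehicle, drug and knockout tumors collected together, at roughly dosing day five and post-implantation day 17. It also means testing each intervention against its own control for growth in intact and Rag2-deficient mice. Both the direction of infiltration and the reliance on adaptive immunity must agree.

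Approve the genetic version now, and hold the acriflavine arms until they qualify.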